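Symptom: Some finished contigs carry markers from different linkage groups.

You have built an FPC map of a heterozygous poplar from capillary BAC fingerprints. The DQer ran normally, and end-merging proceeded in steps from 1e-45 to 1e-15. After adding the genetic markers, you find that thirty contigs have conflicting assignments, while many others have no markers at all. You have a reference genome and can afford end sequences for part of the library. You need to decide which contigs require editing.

Likely causes: Many marker conflicts come from one stray or wrongly scored clone. True chimeras may date from the initial stringent build, where repeats or duplications could produce strong band sharing. The DQer only retries contigs at tighter cutoffs, so these joins can persist along with their questionable (Q) clones. Reviewing the loosest merges will not reveal them.

Remedy:

1. For every final contig, including those without markers, divide Q clones by total clones and sort downward. Begin above roughly 20%, or twice the map average. Discount tiny contigs with just one Q clone. This ranking determines where most of your sequencing money goes.

2. Add the thirty conflicting contigs, with the Q-rich ones first. Keep some capacity for random low-Q contigs and late merges, which can still be wrong.

3. Sequence BAC ends along each selected contig, mask repeats, and align them to the reference. Keep clones whose ends place unambiguously, in consistent orientation, within about twice the mean insert length.

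4. Declare a chimera when at least two clones anchor to one chromosome and at least two to another. Look also for widely separated clusters on one chromosome. Allelic clones that align to the same interval are not evidence of chimerism.

5. If a single clone disagrees, remove it or fix its marker assignment, and retain the contig.

6. Try rebuilding confirmed chimeras at a stricter cutoff, such as 1e-60. Expect most to hold together, which does not clear them. Split those manually where the anchors change, and verify that each piece maps to one region.

Limits: Never split on Q fraction alone. The threshold has thin support, its false-positive rate is unknown, and results differ among labs. Compare confirmation rates in your high-Q and random samples, then move the threshold or widen the search. If library-wide end sequences become available, screen every contig computationally.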